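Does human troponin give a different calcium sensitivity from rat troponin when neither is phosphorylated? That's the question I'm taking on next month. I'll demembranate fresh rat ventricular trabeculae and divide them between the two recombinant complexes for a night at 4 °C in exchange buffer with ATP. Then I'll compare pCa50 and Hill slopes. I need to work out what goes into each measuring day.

I can't assume phosphate-free protein gives phosphate-free fibers. With either species' troponin, this exchange leaves troponin I near 0.9 mol Pi/mol, about half where it began, so I'd be comparing two partly phosphorylated groups.

I'll check both by Phos-tag blot, after exchange and after a dummy run. Unless phosphate is low throughout, each mounted fiber gets an hour of lambda phosphatase at room temperature, at 3,000 units/mL in rigor buffer with 1 mM MnCl₂ replacing EGTA. Then I'll wash in relaxing solution, measure immediately and save the fiber for another blot.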